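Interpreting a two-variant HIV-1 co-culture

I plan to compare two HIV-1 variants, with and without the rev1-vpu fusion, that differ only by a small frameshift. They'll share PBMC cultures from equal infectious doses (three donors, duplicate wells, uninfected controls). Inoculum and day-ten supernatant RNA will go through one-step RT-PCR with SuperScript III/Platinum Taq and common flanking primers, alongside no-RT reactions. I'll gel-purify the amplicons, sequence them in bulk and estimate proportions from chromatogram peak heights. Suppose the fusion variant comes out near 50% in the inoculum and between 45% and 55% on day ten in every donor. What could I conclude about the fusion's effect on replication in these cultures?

Because both variants grow in the same wells, they share the donor cells, medium and handling, so the informative quantity is the change in their ratio from inoculum to day ten.

Peak heights are an imperfect measure of that ratio, since dye incorporation depends on the neighbouring sequence and templates can amplify unequally. Could that hide a real difference? These amplicons are almost identical in length and sequence and use the same primers, leaving little room for preferential amplification. Any bias at a given peak also applies to both the inoculum and the day-ten sample. It might make a true 50% read somewhat high or low, but a variant that rose to 70% would still show a clear rise. To conceal that, the signal would have to be nearly unresponsive to composition, which is implausible for a balanced mixture with both peaks well above background.

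Ten days allows roughly four or five rounds of replication. A 20% advantage per round would take a variant from 50% to about 70%, whereas your limit of 55% corresponds to roughly 4–5% per round, around the resolution of bulk sequencing.

With clean no-RT and uninfected controls, you could conclude that the fusion confers no appreciable replication advantage or cost in these PBMC cultures over ten days. The result holds across three donors, although an effect of a few percent per round would go undetected.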